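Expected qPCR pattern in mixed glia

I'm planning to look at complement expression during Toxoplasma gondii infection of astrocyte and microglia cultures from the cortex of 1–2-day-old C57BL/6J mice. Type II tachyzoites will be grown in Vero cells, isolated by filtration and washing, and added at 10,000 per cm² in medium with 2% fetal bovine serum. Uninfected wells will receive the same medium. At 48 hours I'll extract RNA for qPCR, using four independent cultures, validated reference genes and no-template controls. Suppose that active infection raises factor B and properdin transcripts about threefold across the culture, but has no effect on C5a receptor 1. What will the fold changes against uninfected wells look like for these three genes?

Let's list what the infected wells receive that the controls don't. Both get the same 2% serum medium, so the response to low serum should largely cancel. Only the infected wells get the parasite preparation, including any Vero material that survives cleanup.

Could that material raise complement transcripts by itself? Microglia do respond to debris, but filtration removes intact cells and large fragments, and washing removes most soluble material. We then add only 10,000 parasites per cm², roughly one per ten glial cells in a confluent culture, so the accompanying residue is small. To distort our answer, it would have to sustain something approaching a twofold culture-wide response at 48 hours. That is unlikely with a clean preparation. Identically processed uninfected Vero material would help establish attribution, but we have no good reason to predict a large effect from it.

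The infected wells also contain parasite RNA, which dilutes mouse RNA when we load equal totals. That affects the mouse targets and validated mouse references equally, so it cancels on normalisation, provided the primers are mouse-specific.

We should therefore see factor B and properdin at about threefold the uninfected level, each with a ΔΔCt near −1.6, and C5a receptor 1 at about onefold, with a ΔΔCt near zero. Because the threefold rise already applies across the culture, we don't discount it for the fraction of cells infected.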